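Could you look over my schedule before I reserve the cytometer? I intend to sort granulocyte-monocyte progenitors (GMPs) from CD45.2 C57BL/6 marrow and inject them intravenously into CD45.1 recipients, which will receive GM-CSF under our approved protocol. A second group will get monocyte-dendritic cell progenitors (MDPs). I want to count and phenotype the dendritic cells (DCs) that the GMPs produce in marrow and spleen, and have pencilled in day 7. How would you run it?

Keep day 7. The time to worry about a one-week endpoint is when sorted C57BL/6 GMPs are grown in dishes with GM-CSF-conditioned medium. There, their DCs peak after the second week, so an early harvest makes them look unproductive and about three weeks of feeding is needed. Your GMPs will develop inside GM-CSF-treated mice, where their DCs peak in marrow and spleen at about one week. Borrowing the culture schedule would take you well past that peak.

I would proceed as follows.

1. Sort the two progenitor populations, check their purity and record how many live cells each recipient gets. Keep that number consistent within each group so that recoveries can be compared.
2. Transfer the cells and give GM-CSF as your protocol specifies. Include a treated mouse that receives no cells, to show the background in your donor gate.
3. On day 7, collect the spleen and the same set of bones from every animal. Prepare single-cell suspensions and count each one.
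4. Stain for viability, CD45.1, CD45.2, CD11c and MHC II, together with your phenotyping markers. Acquire plenty of events, since donor cells will be a small minority.
5. Gate live single cells that are CD45.2-positive and CD45.1-negative, and then select the CD11c+ MHC II-high population. Let the congenic marker establish origin, even if CD32b is in your panel.
6. Multiply the fraction of live cells in that gate by the total live count of the sample. Report these absolute numbers separately for spleen and marrow.

Transferred GMPs do still lag behind MDPs, so describe the comparison between groups as output on day 7 rather than total capacity. For the GMP-derived cells you want to examine, your date is well chosen. Go ahead and reserve the cytometer for one week after the injections.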